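A fly geneticist who sees slow-growing cells covering more of a developing wing naturally assumes that something has rescued them. Yet such cells cover more ground in females, for reasons unknown. Collect a larger share of female larvae, and a useless treatment can seem to work.

Oceanographers face the opposite illusion. Water sampled along shipping routes can appear not to warm even as the surrounding region does, possibly because the routes creep into colder seas. Either way, a change in what gets sampled can be mistaken for the behaviour of the whole.

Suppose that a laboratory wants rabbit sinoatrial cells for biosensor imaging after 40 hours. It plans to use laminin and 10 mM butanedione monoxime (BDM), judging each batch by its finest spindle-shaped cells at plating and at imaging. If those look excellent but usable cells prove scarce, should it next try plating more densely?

Here, too, the sample's makeup is free to drift. Hardy cells come to dominate the inspection, like females in the fly sample, while deterioration goes unseen, like warming off the shipping lanes. The laboratory could acquit its medium and spend more animals needlessly. And since hardiness, unlike sex, can't be sorted beforehand, everything must be counted.

The supplement deserves testing first. In mice, these cells can shorten and round up in BDM as though unsupplemented, sparing only a few. About 6.5 µM blebbistatin preserves length with some spindle loss, and 20 µM (S)-nitro-blebbistatin preserves both length and spindle fraction. The explanation is unknown, results vary among laboratories, and rabbits may need other doses. Split three isolations among these drugs and plain medium, then compare lengths, cell numbers and spindle percentages across random fields at 0 and 40 hours.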